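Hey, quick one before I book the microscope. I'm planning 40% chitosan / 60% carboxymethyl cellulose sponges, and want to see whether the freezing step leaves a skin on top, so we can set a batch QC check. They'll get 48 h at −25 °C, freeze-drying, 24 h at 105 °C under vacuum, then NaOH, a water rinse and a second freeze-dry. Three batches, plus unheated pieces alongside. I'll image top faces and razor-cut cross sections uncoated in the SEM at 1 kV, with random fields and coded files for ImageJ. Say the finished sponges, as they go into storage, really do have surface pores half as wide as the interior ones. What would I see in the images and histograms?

My first thought is that these polymers swell, so dry pores may differ from those in a wet sponge. That would matter for predicting what cells encounter, but you're asking about the finished dry product going into storage. That is the state the SEM sees, and vacuum should change an already freeze-dried sponge very little.

Next I wonder whether imaging could erase a twofold difference. A razor can squash walls, and a section cuts many pores off-centre, so interior pores would read a little small. The off-centre effect is roughly 20% for rounded pores, whereas hiding your skin would take about 50%. That much crushing would be obvious as folded, smeared walls, and a fresh blade should avoid it. Charging could also upset thresholding, but 1 kV usually keeps it manageable on uncoated polymers, and these pores are probably tens of micrometres across or more, so their outlines should stay clear.

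So I'd expect you to see the skin. Top faces should show a finer, tighter mesh, and cross sections should show a denser layer at the top edge opening into larger pores below. The histograms will probably be broad, right-skewed and overlapping, with the surface median near half the interior width, or perhaps 0.6 of it given the sectioning. If you plot area, that is roughly a quarter to a third. I'd book the microscope and use the surface-to-interior median ratio for QC, with the three batches giving you a provisional range.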